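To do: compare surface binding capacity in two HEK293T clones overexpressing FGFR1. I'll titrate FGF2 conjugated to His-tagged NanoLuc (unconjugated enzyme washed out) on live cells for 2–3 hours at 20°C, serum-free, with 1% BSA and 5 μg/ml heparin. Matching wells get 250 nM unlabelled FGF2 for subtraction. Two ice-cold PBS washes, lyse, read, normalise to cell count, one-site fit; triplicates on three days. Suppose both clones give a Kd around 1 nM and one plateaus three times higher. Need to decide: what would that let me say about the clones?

The first thing I'd consider is whether NanoLuc or its His tag sticks to cells or plastic. Any such binding should also occur in the wells with unlabelled FGF2, so it subtracts out. To masquerade as receptor binding, it would have to be displaced by FGF2, saturate near 1 nM and differ greatly between clones. The tag could conceivably associate with heparan sulfate, but histidines are mostly uncharged at neutral pH, and you have both heparin and BSA present. That is an unlikely source of a threefold difference.

Heparin itself does more than lower background. It competes FGF2 away from cell-surface heparan sulfate and helps it bind FGFR1, so your Kd applies to these conditions. At roughly 0.3 μM chains, it is in ample excess over the tracer and should leave mainly receptor binding. The matching nanomolar affinities fit that reading. Your competitor is also sufficient: at 10 nM tracer, it leaves only about 4% of receptors labelled, and that fraction is the same in both clones.

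The handling also deserves a thought, because HEK293T cells lift easily in cold PBS, and 20°C slows internalisation without stopping it. To create the whole difference, one clone would have to lose about two-thirds of its cells relative to the other, or accumulate far more tracer internally. Loss on that scale would be visible, and counting identically washed wells accounts for it. Such different uptake is unlikely in two clones of the same line at this temperature.

You could say that the higher clone has about three times as many accessible, specific FGF2 binding sites per cell, with similar apparent affinity. The likeliest explanation is about three times as much binding-competent FGFR1 at the surface. That is a relative capacity averaged over each population, so it doesn't establish threefold more total FGFR1 or signalling, and absolute sites per cell would need a luminescence calibration with the conjugate.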